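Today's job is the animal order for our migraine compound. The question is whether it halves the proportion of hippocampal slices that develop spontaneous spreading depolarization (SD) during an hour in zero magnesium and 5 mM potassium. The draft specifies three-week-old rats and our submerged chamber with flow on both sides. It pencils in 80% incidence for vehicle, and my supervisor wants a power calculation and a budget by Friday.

I cannot power this on 80%, which is what mice give with two-sided flow. Submerged rat slices give little or no SD, even this young, so the compound would have almost nothing to halve. About three quarters would show seizure-like events instead.

I will budget for mice, keep both flow paths and calculate for 80% versus 40%, allowing for clustering by animal. Top-only flow would drop that baseline to around 20%. If rats are mandatory, we need a true interface chamber. The evidence is narrow, so a vehicle pilot comes before the full order.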